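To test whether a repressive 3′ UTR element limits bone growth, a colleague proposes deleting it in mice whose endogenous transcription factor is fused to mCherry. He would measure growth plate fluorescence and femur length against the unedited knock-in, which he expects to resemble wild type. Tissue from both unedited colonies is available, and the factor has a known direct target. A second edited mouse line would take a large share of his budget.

The imaging comparison is sound for the fusion, provided age and cell type are matched. A normal femur would be harder to interpret. Worms carrying LIN-28 with C-terminal GFP look normal, yet they escape the delayed development that microRNA site deletion causes in untagged worms. If, as seems likely, that tag reduces what each molecule can do, mCherry could similarly keep a modest excess of this factor from altering bone.

Given the cost, he should begin by measuring the direct target in growth plates from unedited knock-in and wild-type mice of the same age. Even a change smaller than twofold is reason to make the untagged deletion. With no change, he can start with the tagged deletion.

Should he end up with both lines, he should check by RT-qPCR that their mRNA responses agree, take expression from the tagged pair, and judge femur length in the untagged pair.

He should reserve the money now and commission the untagged line if either the target shifts or the tagged mutant's bones look normal.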